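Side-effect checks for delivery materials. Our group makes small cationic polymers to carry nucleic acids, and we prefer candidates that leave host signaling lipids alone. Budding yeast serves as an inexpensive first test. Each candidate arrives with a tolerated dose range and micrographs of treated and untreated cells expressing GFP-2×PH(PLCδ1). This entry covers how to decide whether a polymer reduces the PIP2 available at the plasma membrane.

Never clear a polymer because ordinary cells keep their fluorescent rim. The reporter can stay put despite an active PIP2 binder, probably by shielding the lipid. Test cells whose PIP2 is already partly reduced.

1. Choose the right strength of galactose-inducible p110α, which converts PIP2 to PIP3. This choice matters most. Use the myristoylated enzyme for microscopy, the otherwise harmless soluble enzyme for growth, and kinase-dead controls for both. The CAAX form removes too much lipid to reveal further loss.
2. Grow reporter strains in raffinose, then add 2% galactose for five hours, with and without polymer. Adjust induction until active enzyme alone gives intermediate labeling, so that the signal has room to fall.
3. Score over 100 cells in each of the four groups in at least three experiments. Size the work from a pilot in the active strain, where the effect is expected.
4. For each strain, calculate the percentage labeled without polymer minus the percentage labeled with it. Sequestration predicts a greater difference with active enzyme.
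5. Tally membrane spots separately, because reorganization need not be specific to PIP2.
6. Spot dilutions of reporter-free strains on glucose and galactose plates containing a tolerated dose. Compare soluble p110α with kinase-dead, and PLC1 overexpression with empty vector. Extra inhibition in both pairs implicates PIP2. Compare within a medium, because the sugar can alter toxicity.
7. Repeat with Congo red or calcofluor white in place of polymer. Finding no interaction argues against general wall stress.
8. Check whether the polymer blunts Ypk1 T662 phosphorylation after two hours of 2 µM myriocin, which gives indirect support through TORC2 signaling.
9. Measure total PIP2, because these assays cannot separate masking from loss.

The procedure is based on one compound, so run neomycin alongside, using strains without kanMX. A stronger or more permeant binder might displace the reporter unaided.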